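A leaf cell glowing both red and green has been colonised by at least two tagged viral genomes. Biologists use the frequency of such cells to estimate how many genomes found an infection. If they assume equal colour shares when one colour is rarer, the calculation explains the missing doubles by reporting too few founders.

Chemists probing films with neutrons often assume that swapping hydrogen isotopes leaves the structure alone. But material hanging beneath the surface can seem to vanish in one mixture, perhaps because assembly changes. A single shared fit may then warp the surface layer to compensate.

Either way, an untested premise turns up as error in some other number.

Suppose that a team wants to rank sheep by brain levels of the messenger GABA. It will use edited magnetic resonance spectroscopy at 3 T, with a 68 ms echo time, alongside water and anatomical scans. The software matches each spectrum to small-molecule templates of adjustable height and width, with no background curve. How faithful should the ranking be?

The premise this time is that small molecules explain everything, and the number exposed is GABA. In people, large molecules contribute about half its peak at 3.0 ppm on the spectrum's axis, and an unexplained bump sits at 3.2. The GABA template probably stretches over both. Sheep may differ, but the team should suspect handsome fits and a partly shuffled ranking.

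A fit that leaves obvious peaks unexplained can follow individuals better than one that leaves nothing. The team should therefore plot the GABA component and see whether it spans 3.2 ppm. It should try adding a large-molecule peak, 14 Hz wide at 3.0 ppm, over a stiff background, summing it with GABA and checking the spread again. Because grey matter is richer in GABA than white, trustworthy estimates, scaled to water without tissue correction, should rise with the grey matter sampled.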